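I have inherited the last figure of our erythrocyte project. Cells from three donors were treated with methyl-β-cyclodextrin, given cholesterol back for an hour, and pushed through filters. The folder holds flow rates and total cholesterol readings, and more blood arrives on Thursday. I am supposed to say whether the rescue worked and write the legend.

Writing "fully rescued" from the cholesterol readings could mislabel cells that have regained all their cholesterol yet still lack rim domains and filter badly. I need to see where it went. On Thursday I'll label live untreated, depleted and refilled cells with the cholesterol probe mCherry-D4, image them confocally under identical conditions, and count rim and central domains separately. I'll call repletion complete only if content, domains per face and the proportion at the rim all match that donor's untreated cells. If the rim stays bare, my legend will say so.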